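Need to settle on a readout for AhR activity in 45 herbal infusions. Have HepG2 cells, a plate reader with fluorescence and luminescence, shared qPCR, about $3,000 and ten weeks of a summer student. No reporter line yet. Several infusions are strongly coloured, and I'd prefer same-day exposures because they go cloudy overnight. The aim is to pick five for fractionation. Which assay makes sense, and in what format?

I'd use a live-cell EROD assay in 96-well plates, then confirm hits by CYP1A1 qPCR. It is cheap, works in your HepG2 cells within a day, and lets you wash away the coloured infusions before reading.

1. Brew consistently, for example 1 g per 50 mL for ten minutes. Spin, filter at 0.2 µm and freeze single-use aliquots. Filtering also helps if the cloudiness is microbial.

2. Seed about 30,000 cells per well in black, clear-bottom plates a day or two ahead.

3. Dose at 0.3, 1, 3 and 10% in triplicate for six hours, adding to the existing medium because fresh DMEM, even stored dark, can induce CYP1A1. During setup, test vehicle wells with 10 µM CH-223191. A large drop suggests background AhR activation, so try dosing in pure adult human serum instead. Avoid dosing in PBS for EROD, as the cells may make too little CYP1A1 protein. Include matched water and solvent controls, plus 1 to 10 µM beta-naphthoflavone, on every plate. Allow about twelve plates per screen using inner wells.

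4. Wash twice, then add 2 µM 7-ethoxyresorufin with 10 µM dicoumarol in warm HBSS. Read kinetically for 30 minutes at 37°C, around 535 nm excitation and 590 nm emission.

5. Normalise slopes to protein and express them as a percentage of the positive control. Spike resorufin into spare treated wells to check quenching, and check ATP viability on washed sister wells.

6. Repeat with independent brews, then test the best ten to twelve by qPCR at four hours. For this, dose in PBS and in pure adult human serum, since both keep background low but can rank samples differently. Choose five with reproducible, dose-dependent induction at concentrations leaving over 80% viability.

The main catch is that many flavonoids inhibit CYP1A1, so real agonists can look negative. Add each infusion briefly to pre-induced cells, wash and read, and send strong inhibitors to qPCR too, along with any giving bell-shaped curves.

Allow two weeks for setup, four for screening and two for confirmation, leaving two spare. Budget roughly $1,200 for culture and EROD and $1,200 for qPCR.

If inhibition is widespread, screen all 45 by qPCR at one or two doses. Transient XRE-luciferase becomes attractive for large numbers of inhibitory fractions, but making a stable line would consume most of the summer.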